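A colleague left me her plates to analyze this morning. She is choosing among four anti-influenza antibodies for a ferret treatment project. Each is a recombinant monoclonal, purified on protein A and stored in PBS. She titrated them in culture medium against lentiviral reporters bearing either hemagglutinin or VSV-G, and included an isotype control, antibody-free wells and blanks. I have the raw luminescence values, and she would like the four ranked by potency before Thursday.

These readings arise when particles enter cells and deliver a luciferase gene. An antibody that blocks hemagglutinin lowers the light from the target particles, while VSV-G particles enter through an unrelated protein and should be unaffected.

Could anything else in the wells block VSV-G? Ferret serum can, even after heating and receptor-destroying enzyme, and with that material I would begin by validating the alternative envelope RdPro. Here, though, the samples are purified antibodies in buffer. Nothing from a ferret has touched these plates, so her control is appropriate and I can do the ordinary analysis.

I'll subtract the blank from every reading, divide by the blank-subtracted antibody-free mean for the same virus, and multiply by 100. As always, I'll check that the VSV-G and isotype curves sit near 100%. Then I'll fit a four-parameter logistic curve for each antibody and rank them by IC50, lowest first, noting any that are too close to separate. I see no reason to order another envelope or ask her to repeat the work.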